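Does an enzyme have a fixed tolerance for solvent? RNase P, which cuts RNA, does not. It works in abundant DMSO with a stripped-down substrate and plenty of salt, but falters in modest amounts with a more realistic substrate and fewer ions. The reason is unsettled. More generally, whatever keeps the reagents dissolved is plentiful enough to influence them, and its harmlessness in one system may not transfer.

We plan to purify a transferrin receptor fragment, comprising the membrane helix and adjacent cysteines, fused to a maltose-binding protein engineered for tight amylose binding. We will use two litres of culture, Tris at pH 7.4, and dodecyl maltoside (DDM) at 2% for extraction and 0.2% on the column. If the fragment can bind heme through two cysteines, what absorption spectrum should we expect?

Match the parts before answering.

- The dissolving agent is DMSO there and DDM here.
- The property at risk is cleavage rate there and iron coordination here.
- The false reassurance is success in another assay there, and a reputation for mildness here.

Two cysteine thiolates should give bands near 370 and 450 nm. The comparison warns that DDM might change this, but cannot say how. The particular finding, still thinly supported, is that this fragment gives the split spectrum in Triton X-100, whereas DDM gives one band near 385 nm with a shoulder near 455 nm. Expect, then, something resembling a cysteine mutant, from which you would count one ligand too few.

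Start with fresh Triton, at 1% for an hour at 4°C and 0.1% thereafter, and keep DDM as the comparison. Blank each sample with its own elution buffer. Assign ligands only after seeing both spectra, and test mutants in the detergent that keeps the band split.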